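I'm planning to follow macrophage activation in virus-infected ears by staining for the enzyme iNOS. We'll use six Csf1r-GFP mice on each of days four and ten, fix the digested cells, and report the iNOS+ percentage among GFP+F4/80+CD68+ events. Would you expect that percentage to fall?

Your denominator assumes that a label selects the same cells as the tissue changes. If others begin to qualify, they dilute whatever the intended cells are doing. Fly geneticists meet this arithmetic when normal ovary cells acquire a label meant for mutants, probably through failing repression, making a defect look mild.

Here iNOS comes from Ly6G− monocytes, while Ly6G+ cells accumulate later and predominate by day ten. Your percentage could therefore fall without any monocyte switching off.

Those latecomers probably aren't monocyte-derived, but can carry all three of your markers and look mononuclear, so your gate cannot establish macrophage identity. Add Ly6C and anti-Ly6G clone 1A8, and split CD11b+ singlets first. Report iNOS within the Ly6C+Ly6G− subset, alongside absolute counts of both subsets, and support their identities with separate CX3CR1 reporter mice if available.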